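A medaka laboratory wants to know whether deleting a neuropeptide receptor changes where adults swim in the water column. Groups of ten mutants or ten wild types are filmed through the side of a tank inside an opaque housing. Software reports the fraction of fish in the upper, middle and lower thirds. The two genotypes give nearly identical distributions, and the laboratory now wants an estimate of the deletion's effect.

Depth data arise from a fish's response to its surroundings, and genotype can alter that response. For any third of the tank, write mean wild-type occupancy in setting s as W(s). Mutant occupancy is W(s) + g + kE, where g is the genotype effect under cover, k is the mutant's extra response to exposure, and E is 1 when exposed and 0 when enclosed.

Subtracting wild types gives D(enclosed) = g and D(exposed) = g + k. Recordings in the housing therefore contain no information about k, however large it is. Neither do wild types in either setting. Open recordings alone are also insufficient, because k can cancel g, as when surface-dwelling appears only under cover.

Hence, film both genotypes uncovered in mid-room and surrounded by black panels, matching tank, water depth and brightness. Give fresh shoals five minutes to settle and record for ten. With shoals as replicates, estimate k = D(exposed) − D(enclosed).

Background and lighting differences also enter k. Masking is known from one zebrafish gene family, so this comparison is how to learn whether it affects these medaka.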